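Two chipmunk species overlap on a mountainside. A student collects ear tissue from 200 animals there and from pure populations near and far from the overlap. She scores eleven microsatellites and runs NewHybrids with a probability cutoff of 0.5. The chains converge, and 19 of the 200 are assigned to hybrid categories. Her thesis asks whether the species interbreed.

She should measure her false positive rate before claiming that any hybrids exist.

**Question 1. How does she measure it, and why?**

She simulates parentals, F1s, F2s and backcrosses from her references and analyzes them with unchanged settings. If a fraction f of parentals are called hybrids, she expects 200 × f false calls. On panels this small, f can approach a tenth, giving about 20 without any interbreeding. Evidence for that rate is narrow, so her own estimate and its uncertainty set the number to beat.

**Question 2. Why is convergence insufficient, and what should she rerun?**

Recurrent mutation gives different species alleles of equal length, and a converged chain can still mistake them for mixed ancestry. She should reanalyze subsets, add and remove references, and distrust unstable calls. She should also run Structure with K = 2, leaving disagreements unresolved because Structure overlooks some true hybrids.

**Question 3. What would settle the matter?**

Across thousands of SNPs, recent hybrids should fall between the species on the principal component separating them. Finding no admixture in shared habitat would support strong isolation.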